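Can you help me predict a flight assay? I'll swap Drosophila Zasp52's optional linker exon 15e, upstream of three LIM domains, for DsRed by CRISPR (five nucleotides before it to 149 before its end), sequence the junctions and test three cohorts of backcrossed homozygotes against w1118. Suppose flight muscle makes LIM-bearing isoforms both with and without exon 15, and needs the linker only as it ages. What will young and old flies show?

Your mutants differ from w1118 by a cassette and a missing splice site as well as the linker, so I would first ask whether they keep the downstream LIM domains. Losing those from most Zasp52 could impair flight from the outset.

Starting the deletion five nucleotides before the exon removes its acceptor AG. The remaining 149 nucleotides and DsRed should therefore sit within an intron and be spliced out. Your flight muscle already makes LIM-bearing transcripts that skip exon 15, so a productive route exists. Truncation would require a cryptic acceptor or the cassette's polyadenylation signal to capture a large share of transcripts. That is possible, but an ordinary marker cassette has no gene-trap acceptor, and intronic polyadenylation signals usually compete poorly with efficient splicing. Skipping is the likelier outcome, and RT-PCR from an upstream exon into the LIM exons of thoracic RNA would confirm what genomic junction sequencing cannot.

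The other difference is background, since w1118 flies also lose flight ability with age. That decline should largely cancel if you backcross into the same w1118 stock and compare matched ages and sexes. DsRed does not restore eye pigment, and a linked variant causing a substantial late flight defect is unlikely.

Given your premise, I expect young homozygotes to fly about as well as controls, and old homozygotes to fly distinctly worse than equally old controls. Test in the first week and again at roughly three to five weeks, while controls still fly well. A widening gap would support a role for the linker in maintaining flight muscle.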